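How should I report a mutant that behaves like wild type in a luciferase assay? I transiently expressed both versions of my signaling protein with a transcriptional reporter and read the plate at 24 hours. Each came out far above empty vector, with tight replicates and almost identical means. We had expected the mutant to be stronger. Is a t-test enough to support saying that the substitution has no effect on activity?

Writing "no effect" could label a mutant as normal when it is roughly three times as active. Overexpressed proteins can saturate a reporter response within 24 hours. The stronger version levels off, the weaker one catches up, and their ratio slides toward one. A t-test cannot tell that apart from true equality, so you need a measurement taken while the response can still grow.

1. Above all, collect earlier. In a 24-well plate, transfect 100 ng of expression plasmid and 100 ng of reporter per well, and lyse about 9 hours after adding the complexes. This is worth doing even for a membrane protein that acts through a cascade.
2. If supplies permit, run a dose series at 24 hours too. Begin near 6 ng of expression plasmid and keep doubling until the output stops climbing. Hold reporter constant and top up to the same total DNA with empty vector. One small dose reduction may not be enough.
3. Calculate fold induction = variant signal / empty-vector signal at the same time. Then calculate relative activity = mutant induction / wild-type induction. Keep every dose and time separate.
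4. Use conditions where both proteins are clearly above empty vector and give more signal with more DNA or time. Shift later if they barely register. Shift earlier or use less DNA if the curves flatten together.
5. Run an immunoblot at that very dose and time, since extra protein could also explain extra signal.

A mutant that leads early and at low doses, but ties at high doses, is probably more potent. If the two track each other along the rising part of the curve, your claim of similar activity has much better support. Either way, give the time and dose beside each ratio.

Support for 9 hours specifically is narrow, so check each cell line and reporter. Some lines preserve a difference at 24 hours, and responses that require differentiation may be too slow for an early harvest.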